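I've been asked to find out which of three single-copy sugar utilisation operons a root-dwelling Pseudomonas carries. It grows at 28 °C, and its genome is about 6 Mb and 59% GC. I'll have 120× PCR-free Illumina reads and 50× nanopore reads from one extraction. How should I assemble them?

I may be declaring genes absent, which is risky whenever a method recovers some sequences badly. Melting-based genotyping can overlook an allele that way, probably because a primer mismatch delays its copying.

The equivalent here would be an assembler inheriting holes from its short-read graph. Near 73% GC, hybrids can miss whole clusters, probably because the short reads cover some regions poorly. Reports are mixed, so for such a genome I'd check against a polished assembly of the long reads alone.

But that problem needs extreme base composition, and mine is 59%. Illumina covers such DNA well, and hybrids are normally close to complete there. Single-copy operons also give me no reason to fear collapsed repeats. I'll put both read sets through Unicycler, do the routine quality checks, annotate, and score the three operons from that assembly.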